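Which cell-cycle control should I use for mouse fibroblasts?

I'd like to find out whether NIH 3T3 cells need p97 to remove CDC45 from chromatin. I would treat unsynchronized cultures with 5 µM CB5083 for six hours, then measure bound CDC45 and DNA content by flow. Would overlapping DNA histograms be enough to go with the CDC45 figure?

Label with EdU before dosing and measure how far the cells advance. In human cells, this treatment cuts synthesis and strongly delays S phase while the histograms still look alike, so don't rely on overlap in mouse cells.

Give 10 µM EdU for 20–30 minutes, wash, and add drug or vehicle. Collect at zero, at six hours, and when controls finish S. For undivided labeled cells, compare increases in (mean DNA − G1 peak)/(G2 peak − G1 peak).

If treated cells lag, report stalled forks as a probable contributor. If they cycle normally, read excess G2 CDC45 as support for failed unloading.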